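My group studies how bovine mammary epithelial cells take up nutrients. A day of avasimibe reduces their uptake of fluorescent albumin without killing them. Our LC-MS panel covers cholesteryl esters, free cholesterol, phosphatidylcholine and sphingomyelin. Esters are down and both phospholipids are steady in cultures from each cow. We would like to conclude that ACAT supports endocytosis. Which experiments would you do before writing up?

Your panel misses a competing explanation. Avasimibe also reduces glucosylceramide synthase (GCS) activity in activated human CD4+ T cells, and steady phospholipids cannot exclude that. The finding has little independent support and may not carry over to bovine epithelium, so test it at your dose and exposure time.

Add plasma membrane ceramide and hexosylceramide to the panel. Within each cow, divide hexosylceramide by ceramide, then divide the treated value by the control value. Results reliably under one suggest a GCS block, even if ceramide stays flat. Check this by following NBD-C6-ceramide conversion to glucosylceramide in lysates.

Give priority to an uptake experiment comparing vehicle, avasimibe, pactimibe and eliglustat. Match the ACAT inhibitors for ester loss at tolerated doses, and verify that eliglustat lowers hexosylceramide. Avoid substituting D-PDMP, which can itself disturb lysosomal cholesterol.

Your conclusion gains support if pactimibe reduces uptake without changing sphingolipids while eliglustat leaves uptake alone. The opposite pattern favours GCS, and responses to both suggest shared control. Until then, describe the uptake as avasimibe-sensitive and mention GCS as an alternative.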